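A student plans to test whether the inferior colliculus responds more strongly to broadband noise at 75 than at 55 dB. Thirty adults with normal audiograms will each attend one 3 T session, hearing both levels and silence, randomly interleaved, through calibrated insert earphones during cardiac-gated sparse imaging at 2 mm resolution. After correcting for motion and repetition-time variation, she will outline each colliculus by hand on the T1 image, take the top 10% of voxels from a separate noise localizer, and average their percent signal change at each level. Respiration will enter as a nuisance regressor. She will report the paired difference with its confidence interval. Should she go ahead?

The inferior colliculus is small and moves with each heartbeat, so pulsation could easily obscure a level effect. Cardiac gating addresses this, and correcting for the resulting variation in repetition time handles the unequal T1 recovery it introduces. Voxels of 2 mm will include some neighbouring tissue and fluid, but the same voxels serve both levels, so this should mainly shrink the difference rather than create one.

Scanner noise could mask the quieter stimulus more than the louder one, an error that subtraction would not remove. Sparse imaging largely avoids this by presenting sound between acquisitions, and with calibrated inserts and normal audiograms, 55 dB should be comfortably audible. The middle-ear reflex may begin to engage near 75 dB for broadband noise, but any attenuation should be small against a 20 dB step.

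Louder sounds might also alter breathing or provoke movement, producing signal changes tied to one condition. However, 75 dB is a moderate level, and both respiration and motion are accounted for. Random interleaving keeps drift and habituation from systematically favouring either level.

Taking the top 10% of voxels would be circular if they were chosen from the test data, but the separate localizer keeps selection noise out of the comparison. Its sound level could modestly influence which voxels are picked, yet broadband noise at both levels should drive largely overlapping tissue at this resolution. The result will describe the most noise-responsive part of the colliculus, which suits her question. Both levels also share the same silent baseline, so their percent changes are directly comparable.

I am fairly confident that the remaining risks are small and unlikely to produce a false level effect. She should go ahead as planned.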